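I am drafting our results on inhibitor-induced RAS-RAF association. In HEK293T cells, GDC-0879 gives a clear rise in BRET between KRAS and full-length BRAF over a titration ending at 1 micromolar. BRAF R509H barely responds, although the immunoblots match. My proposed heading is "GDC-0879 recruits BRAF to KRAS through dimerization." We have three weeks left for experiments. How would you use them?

Hold the heading until you know how well GDC-0879 binds R509H. This is a type I inhibitor, so expect severalfold weaker binding even though the mutation is outside the pocket. Matching blots cannot establish matching occupancy.

In week one, titrate an ATP-site tracer against both purified kinase domains, using a europium anti-tag antibody for TR-FRET. Then compete with GDC-0879 under conditions of little ligand depletion. Calculate Ki = IC50 / (1 + [tracer]/tracer Kd) with each protein's own tracer Kd.

In week two, raise your 1 micromolar ceiling by at least the measured Ki ratio. Collect KRAS association and kinase-domain dimerization curves, comparing EC50 ratios and unscaled amplitudes.

In week three, check cellular occupancy if binding fell. Until occupancy is comparable, even a cellular shift far exceeding the binding shift is only suggestive. Also ask whether dimer-enhancing E586K raises basal association, which would support a contribution without proving necessity.

Unless you can show equivalent drug engagement with dimers eliminated, use "R509H reduces the response" and leave the requirement open.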